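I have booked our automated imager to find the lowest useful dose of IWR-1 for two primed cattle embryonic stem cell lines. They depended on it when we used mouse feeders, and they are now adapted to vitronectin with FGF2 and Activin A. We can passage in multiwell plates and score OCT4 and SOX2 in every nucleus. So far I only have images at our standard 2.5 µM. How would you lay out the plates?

Most people would run a dilution series and pick the lowest dose that preserves staining. Here the curve may well be flat, and you would select a dose that does nothing. IWR-1 seems to counter WNT supplied by feeders, so in your present system the answer may be zero.

Build the plate around four conditions: vehicle, 2.5 µM IWR-1, 3 µM CHIR99021 to activate WNT, and the two together. Match the solvent, replicate both lines and scatter treatments across positions. Add a feeder plate without IWR-1, where staining should disappear. Maintain everything for four to five passages before comparing nuclear counts and double-positive fractions by well.

If vehicle matches IWR-1, while CHIR99021 removes the markers unless IWR-1 is present, the inhibitor works but has little to block in your basal medium. Not every lab sees this, so inspect your vehicle wells closely. Titrate only if they deteriorate, after checking for stray feeders and endogenous WNT.

Before adopting zero routinely, confirm karyotype, differentiation and prolonged stability. Continue using IWR-1 for derivation and feeder cultures.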